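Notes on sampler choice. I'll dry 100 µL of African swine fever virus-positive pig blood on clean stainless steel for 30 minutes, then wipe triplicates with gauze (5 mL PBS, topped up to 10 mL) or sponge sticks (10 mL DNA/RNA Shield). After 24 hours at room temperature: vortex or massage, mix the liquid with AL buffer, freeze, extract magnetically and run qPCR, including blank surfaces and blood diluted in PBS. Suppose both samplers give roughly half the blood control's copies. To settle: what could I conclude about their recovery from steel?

I could conclude that both samplers recover roughly half of the viral DNA in blood freshly dried on clean steel, with no large difference between them. That figure covers the whole procedure, including pickup from the surface and release into the liquid.

The comparison is fair because both samplers start with the same amount of blood and end in a nominal 10 mL. With the control expressed as copies per 100 µL of original blood, the ratio gives recovery directly. Clean blanks would rule out background contamination, and losses during extraction should largely cancel because the control is extracted too.

The one difference worth weighing is that the sponge sits in a preservative while the gauze sits in PBS. To distort the comparison, a substantial share of the target would have to decay in PBS within a day, or the two liquids would have to extract very differently. Neither is likely. The target is a short stretch of double-stranded DNA, much of it packaged in a very stable virion. Both liquids then go through chaotropic lysis and bead washing, and the blood is already diluted about a hundredfold, leaving little inhibitor.

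A twofold difference is only about one qPCR cycle, so I would report recovery as approximately 50% with the triplicate spread, without ranking the samplers on a small gap. For detecting viral DNA on this surface, I can choose on cost and ease of handling.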